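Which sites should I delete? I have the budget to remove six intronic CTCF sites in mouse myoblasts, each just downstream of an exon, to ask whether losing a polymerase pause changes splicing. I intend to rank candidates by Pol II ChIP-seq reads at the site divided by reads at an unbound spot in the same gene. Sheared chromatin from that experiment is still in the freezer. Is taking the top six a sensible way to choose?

Ranking against an unbound spot assumes that both positions were equally represented before you added antibody, and here that fails. In mouse cells, this class of site is over-represented in input, which raises averaged Pol II reads two- to threefold. Your top six might simply be the best-represented DNA.

Sequence the frozen chromatin as input, with the same library protocol and similar depth. Choose control spots in the same transcript and equally far from a splice site. Deduplicate, plot ChIP and input separately at both sets, and calculate:

(site ChIP / site input) / (control ChIP / control input).

Expect the average bump to disappear. A few loci could still carry extra polymerase, but single-site ratios are noisy, and you should distrust any that are high only because input dips. Immunoprecipitation can also add bias that input cannot capture, so check the surviving candidates for a coincident sense-strand GRO-seq peak.

Order guides only for sites with that independent support. If none has it, drop pausing as the premise for these deletions.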